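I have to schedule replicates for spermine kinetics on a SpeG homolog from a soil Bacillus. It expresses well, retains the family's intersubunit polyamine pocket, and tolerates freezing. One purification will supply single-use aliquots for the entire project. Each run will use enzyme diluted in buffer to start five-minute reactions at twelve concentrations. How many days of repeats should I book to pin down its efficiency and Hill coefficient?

Drift between batches would be the usual concern, but every aliquot will come from one purification.

What bothers me is that the compound I am varying may also control the enzyme's state, and the two will first meet as the clock starts. When a protein is slow to respond to such a ligand, its rate depends on its recent history. Repeats with identical histories can agree beautifully while sharing one bias.

Staphylococcal SpeG taken from polyamine-free buffer can appear about a thousand times less efficient, with a sigmoidal spermine curve that primed enzyme lacks. Rearrangement around the intersubunit pocket probably explains at least part of this. For my homolog it is only a suspicion, but I might spend a week putting tight error bars on an efficiency that is too low and a Hill coefficient that is too high.

I will therefore book one pilot day first. Half the enzyme will go through plain buffer. The other half will have 4 mM spermine at 100 µg/mL and 0.4 mM in the 40× working stock, which adds 10 µM to each reaction. That half will pre-incubate at each test concentration for increasing times, until rates level off, and receive acetyl-CoA last, at 1 mM final. Temperature, detergent and final concentrations must match. If priming changes the curve, I will use it throughout and set the number of repeats from the scatter of the primed runs.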